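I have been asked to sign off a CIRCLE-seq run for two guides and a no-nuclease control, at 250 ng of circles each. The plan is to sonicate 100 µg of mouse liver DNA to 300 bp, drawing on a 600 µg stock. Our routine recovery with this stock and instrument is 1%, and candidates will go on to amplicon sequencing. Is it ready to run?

Losing 99% of the material gives me pause, since losses that large can stem from one optional processing choice. Sonication can be such a choice, possibly because it harms the ends that adapters must join. With a tiny biopsy, it could make the experiment look impossible when enzymatic fragmentation would suffice.

That loss only changes a decision when it leaves too few circles. At our own measured recovery, 100 µg gives 1,000 ng against the 750 ng required, with 500 µg still in the freezer. Enzymes might well give more, but I have no use for the surplus and no evidence that they detect sites better.

I'll approve it as written: sonicate, make the circles, and cleave 250 ng in 100 µL with 90 nM each of Cas9 and guide.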